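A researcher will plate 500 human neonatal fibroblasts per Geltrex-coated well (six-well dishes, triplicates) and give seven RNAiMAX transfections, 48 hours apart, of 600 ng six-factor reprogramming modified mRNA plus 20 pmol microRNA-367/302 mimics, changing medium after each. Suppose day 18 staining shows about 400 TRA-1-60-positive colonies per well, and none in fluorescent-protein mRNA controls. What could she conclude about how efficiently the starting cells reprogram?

The 500 cells are counted at plating, but they keep dividing during the twelve days spanned by the transfections. Dividing 400 colonies by 500 gives 80%, which is the fraction of starting cells that reprogrammed only if each colony came from a different founder.

That is unsafe here. Neonatal fibroblasts can double roughly daily, so there may be thousands of cells before any commits to pluripotency. They also migrate, allowing descendants of one cell to found separate colonies. Four hundred colonies could come from 400 founders yielding one each, or from 100 yielding four each, meaning 80% or 20%. The negative controls show that colonies require the reprogramming treatment, but neither they nor the triplicates distinguish these cases.

She can report a high yield of about 0.8 TRA-1-60-positive colonies per plated cell, but cannot conclude that 80% of the starting cells reprogrammed. To measure that fraction, she should plate verified single cells in separate wells, apply the regimen, and count the proportion giving at least one positive colony.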